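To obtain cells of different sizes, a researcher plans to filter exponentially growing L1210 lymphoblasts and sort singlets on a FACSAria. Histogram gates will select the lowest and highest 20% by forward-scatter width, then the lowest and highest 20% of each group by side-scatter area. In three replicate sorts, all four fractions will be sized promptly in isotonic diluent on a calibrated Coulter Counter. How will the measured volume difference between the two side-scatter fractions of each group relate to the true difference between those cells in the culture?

The first question is whether sequential gating could manufacture a difference. A 20% forward-scatter width gate still contains a range of volumes, and side scatter may resolve that range either through independent size information or through correlation with the remaining spread in width. This affects how much credit side scatter deserves. However, the Coulter Counter measures electrical displacement independently of both optical signals, so selection on optical noise alone would give two fractions of equal volume. Any reproducible difference belongs to the cells selected.

The handling could also alter those cells. A standard mesh removes clumps while passing lymphoblasts of roughly 10–13 µm, and these suspension cells need no detachment. Saline sheath and isotonic diluent impose little osmotic load, while nozzle shear is brief and usually well tolerated. Cooling or waiting in buffer might shift volume by a few percent, but a shared 5% change would alter the difference by only 5%. Erasing or creating a substantial gap would require selective swelling or damage in one fraction, which is unlikely in a healthy culture measured promptly. Growth, with a doubling time of roughly 10–12 hours, adds only about 1% per ten minutes and affects both fractions.

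The measured difference should therefore closely match the true volume difference between those cells in culture, without systematic inflation from the gates. Within each width group, the high side-scatter fraction will most likely have the larger mean volume, although the distributions will overlap.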